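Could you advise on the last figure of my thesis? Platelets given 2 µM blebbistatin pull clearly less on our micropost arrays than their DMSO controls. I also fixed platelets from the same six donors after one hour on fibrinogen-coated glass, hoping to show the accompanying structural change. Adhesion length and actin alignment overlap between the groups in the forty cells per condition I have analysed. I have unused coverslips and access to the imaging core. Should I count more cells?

Spend your remaining coverslips on super-resolution measurements of packing within adhesions and bundles. More cells would only refine a tiny difference in shape. Alignment generally holds until blebbistatin reaches the mid-teens in micromolar terms, far above the dose that weakens traction.

1. Label vinculin with Alexa Fluor 647 for STORM. Cluster localisations within adhesions using DBSCAN, beginning with 17 nm and 15 points. Check the settings on controls, lock them and confirm that neighbouring values agree. Plot cluster area and density, meaning localisations divided by cluster area.

2. On other coverslips, record phalloidin by STED at about 20 nm per pixel. Take perpendicular bundle profiles, subtract background, integrate and divide by full width at half maximum.

3. Co-stain myosin IIA, apply a single threshold and plot median cluster intensity per cell.

Look for enlarged, sparser vinculin clusters, less actin signal per width and dimmer myosin. These expectations rest on little evidence, so try a couple of donors first. Keep staining, acquisition and blinking correction identical within donors, choose regions blind and test the six paired summaries.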